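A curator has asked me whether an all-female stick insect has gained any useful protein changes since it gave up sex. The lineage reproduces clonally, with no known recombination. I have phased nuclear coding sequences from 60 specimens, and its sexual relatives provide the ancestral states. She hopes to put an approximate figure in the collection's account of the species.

Clonality ties even these nuclear genes together. Any winning clone fixes its slightly harmful mutations too, and variants approaching fixation are my best record of that. Trimming them away could make the insect look better adapted than it is.

I'll therefore sort unfixed derived variants into rare, middle and common bands, with middle spanning 15–75%. Each band needs R, its replacement count divided by one more than its silent count. It also needs WA (replacement) and WS (silent), the mean of i times the number of variants in i sequences, counting zeros.

Three quantities, bootstrapped over whole sequences, guide me: R(rare) − R(middle), WA(middle) − WA(common), and 2WA(common) − WA(middle) − WS(common) × R(overall).

A clearly positive first quantity, given sweeps, points to hitchhiking, so I'll merge middle and common. A pattern of roughly zero, negative, positive points to clonal interference, so middle suffices. A strongly negative second and non-positive third override the first, because background selection may make either answer much too small.

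Subtracting R × silent fixations from replacement fixations gives her figure. Support comes only from simulated short sequences, so I'll show how much the band choice moves it.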